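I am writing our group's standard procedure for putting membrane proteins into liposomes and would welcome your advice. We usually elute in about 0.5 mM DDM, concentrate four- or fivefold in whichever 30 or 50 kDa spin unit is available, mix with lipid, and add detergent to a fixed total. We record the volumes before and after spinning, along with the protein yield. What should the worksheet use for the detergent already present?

Have the worksheet select a retention factor by device, membrane, cutoff and starting detergent concentration. A rule that micelles above the cutoff stay behind can overstate free DDM severalfold, leaving your additions too small.

1. For your dilute DDM, enter cf = 0 for a 50 kDa Vivaspin polyethersulfone unit. Enter about 0.6 for its 30 kDa version or for a 30 or 50 kDa Amicon regenerated cellulose unit.
2. Compute the free concentration as initial × [1 + cf × (fold concentration − 1)], and multiply by the recovered volume.
3. Add protein-bound detergent, usually less than two grams per gram of protein. It can be the larger share.
4. Dispense a stock volume of (target × mixture volume − amount present)/(stock concentration − target).

Mark these defaults as provisional, because they are thinly supported and laboratories can differ. Calibrate each unit with buffer, using cf = (final − initial)/[(fold concentration − 1) × initial], and repeat whenever the detergent or its concentration changes. Require a direct assay for samples rich in protein or lipid.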